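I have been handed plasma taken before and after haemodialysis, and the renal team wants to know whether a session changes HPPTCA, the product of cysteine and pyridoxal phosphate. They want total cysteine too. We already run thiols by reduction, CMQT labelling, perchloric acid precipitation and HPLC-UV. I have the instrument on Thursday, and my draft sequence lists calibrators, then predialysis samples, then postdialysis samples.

My instinct with a fragile analyte is to use ice and hurry, but that would cost me much of this signal. HPPTCA's sulfur sits in a ring, and spare CMQT captures it only gradually once acid is present, probably as the ring opens.

That makes my sequence dangerous if I start straight away. The calibrators would be least labelled, inflating the patient results, and the postdialysis tubes would have reacted longest. I could create a rise from timing alone. Cysteine would stay nearly flat and give me no warning.

So I will acidify everything by nine and leave it on the bench until two, with no cooling, neutralizing or reagent cleanup. After those five hours I can centrifuge and load. The derivative keeps for at least 48 hours at room temperature, so running overnight is fine.

Those timings rest on one laboratory's work. On Tuesday I will inject a single preparation every hour, then once more on Wednesday, to make sure Thursday's whole queue falls after the peak has levelled off.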